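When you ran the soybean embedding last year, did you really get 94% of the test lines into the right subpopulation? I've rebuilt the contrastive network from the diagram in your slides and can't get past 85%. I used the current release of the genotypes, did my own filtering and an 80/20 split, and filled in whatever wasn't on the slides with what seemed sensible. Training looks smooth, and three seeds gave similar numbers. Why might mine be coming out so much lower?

I can't verify the 94% without the original run records, but my best bet is that we are scoring different tasks. A new release, different filtering and a new split could together move accuracy by nine points with nothing wrong in your network. Three similar seeds only show that training is stable, assuming they shared one split.

I'd look first at the lines and labels. Soybean panels contain many admixed accessions, and excluding those below, say, 70 or 80% membership in one group makes assignment much easier. Rescore your existing predictions on clearly assigned lines and see whether the gap closes. Next comes relatedness, because soybean collections are full of near duplicates that inflate accuracy when they straddle the split. That could have favoured the 94%, so your figure may be the more realistic one. Compare several stratified random splits with splits that keep lines above about 99% identity together.

The quickest way to separate data from model is to run PCA with 20 to 50 components and logistic regression on your own split. If that also gives about 85%, concentrate on labels and filtering. Check that accession IDs still match, then try a minor allele frequency cutoff of 1 to 5%, under 10% missingness per marker and moderate LD pruning.

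If PCA reaches the low nineties, suspect the details you had to fill in, especially augmentation, since a task that is too easy still trains smoothly. If you only masked calls, make changing alleles the main augmentation and keep masking as a supplement. Even heavy masking leaves visible calls exact, which may let the network recognise individual lines without learning ancestry. Flipping single alleles may help less in inbred soybean, where the new heterozygotes would stand out, so compare it on validation lines with replacing 20 to 50% of calls with those from other lines at the same SNP. Also try temperatures from 0.1 to 0.5. Evaluate the layer before the projection head, with both nearest neighbours and a linear classifier. Whether the loss used subpopulation labels also matters, and a diagram can easily omit that.

Should the gap survive all this, the decisive comparison is your code on the original release, accession list, labels and split, so those are the files to track down.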